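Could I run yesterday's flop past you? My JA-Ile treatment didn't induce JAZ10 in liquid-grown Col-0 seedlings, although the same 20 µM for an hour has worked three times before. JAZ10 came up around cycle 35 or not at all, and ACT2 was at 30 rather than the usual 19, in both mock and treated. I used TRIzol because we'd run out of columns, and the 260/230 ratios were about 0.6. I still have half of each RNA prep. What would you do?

I'd clean up the remaining RNA and remake the cDNA. An 11-cycle shift in ACT2 means roughly 2,000-fold less signal, enough to hide JAZ10, so your treatment may well have worked.

The likeliest cause is guanidine or phenol carryover, which fits the low 260/230 and can inhibit reverse transcription. Phenol also inflates A260, so you may have added much less RNA than you thought. Degraded RNA comes next, then a bad RT or qPCR reagent.

1. Run a little of each prep on a gel beside an old good one. Crisp rRNA bands mean it is worth rescuing, faint bands mean the concentration was overestimated, and a low smear means starting again.

2. Bring the RNA to 100 µl, then add 10 µl of 3 M sodium acetate (pH 5.2), 10 to 20 µg of glycogen and 275 µl of ethanol. Leave it for an hour at −20 °C and spin at full speed for 20 minutes at 4 °C.

3. Wash twice with 1 ml of 75% ethanol, respin and remove the last droplets. Air-dry for five minutes and dissolve in 15 to 20 µl of water. Aim for a 260/230 near 2, although dilute RNA often reads lower and works fine.

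4. Treat with DNase and reverse transcribe equal amounts, around 500 ng, including the old good RNA and a no-RT control.

5. Test ACT2 first, with an old good cDNA alongside. If that cDNA fails, replace the qPCR reagents. If it works but fresh cDNA from the good RNA fails, suspect the DNase or RT step.

Once ACT2 is back near 19, run JAZ10. Only if it is still uninduced would I make fresh JA-Ile and repeat the treatment.

If you have to extract again, blot the seedlings well, since liquid cultures carry a lot of medium, and use no more than 100 mg per ml of TRIzol. Leave some aqueous phase behind, and add a second chloroform extraction and ethanol wash.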